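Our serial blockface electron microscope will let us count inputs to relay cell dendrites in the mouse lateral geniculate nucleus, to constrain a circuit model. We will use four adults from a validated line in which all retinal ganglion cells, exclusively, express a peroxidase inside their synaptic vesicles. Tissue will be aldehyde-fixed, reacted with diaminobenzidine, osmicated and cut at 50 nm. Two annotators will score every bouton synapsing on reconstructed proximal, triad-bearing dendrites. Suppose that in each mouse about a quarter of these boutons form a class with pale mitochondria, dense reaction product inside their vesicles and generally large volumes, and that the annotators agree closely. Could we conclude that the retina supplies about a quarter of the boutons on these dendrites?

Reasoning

The first question is whether the dark vesicles really identify retinal terminals. Endogenous peroxidase activity can deposit diaminobenzidine in red cells, peroxisomes and sometimes mitochondria, and osmium darkens membranes generally, but neither would fill synaptic vesicles in just one class of bouton. Here the enzyme is confined to retinal ganglion cells, and the product coincides with pale mitochondria and large size, which are independent hallmarks of retinal terminals in this nucleus. Mistaken inclusion is therefore unlikely to matter.

Could we be missing many retinal boutons? A vesicle is about 40 to 50 nm across, comparable to one slice, so an individual vesicle might be indistinct. A bouton, however, spans many slices and contains hundreds of vesicles or more, giving us repeated chances to see the label. All ganglion cells express the enzyme, so no subtype drops out. Poor reagent penetration would tend to leave patches of large, pale-mitochondria boutons without product and make the fraction vary between samples. A coherent class at the same frequency in four mice gives us no reason to suspect that.

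Size could distort a count made on single sections, since large boutons are cut more often. We are instead following reconstructed dendrites and counting every bouton once, which removes that bias, while close agreement between annotators makes scoring noise a small concern.

A quarter might seem high beside the retina's roughly five to ten percent share of synapses across the nucleus. But retinal terminals concentrate on proximal dendrites and take part in triads, whereas cortical terminals dominate distally, so enrichment here makes sense. The proposed conclusion also concerns only boutons on these dendrites, which is exactly what we will have counted, and needs no assumption about release sites or synaptic strength.

Yes, we could conclude with good confidence that the retina supplies about a quarter of the boutons on these proximal, triad-bearing dendrites, and we should go ahead as planned.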